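## Antimycin A arrest depends on the lot

In rat H9c2 cardiomyoblasts, growth arrest by 50 µM antimycin A depends on the lot. Arresting material suppresses DNA synthesis, while other lots leave proliferation largely intact. Attributing arrest to complex III because it is repeatable at a high dose is therefore unsafe: repeats from one vial cannot reveal a lot effect.

The expected oxidative marker does not establish the link either. Arresting and tolerated lots raise peroxiredoxin hyperoxidation similarly, although arresting material induces much more ATF4, CHOP and HO-1.

## Compare lots side by side

1. Seed 5 × 10^4 cells per well in 12-well plates, in DMEM with 10% fetal bovine serum from one batch. Serum batch also affects growth under antimycin A, on the evidence of one limited comparison.
2. After 24 hours, take baseline readings. Treat four wells each with DMSO, 10 µM rotenone as an arrest control, or 50 µM of each of several lots from different suppliers.
3. At 24 and 48 hours, measure MTT signal. Because MTT also reflects metabolism and cell mass, count DAPI-stained nuclei and label with 10 µM BrdU for the final 30 minutes in parallel wells.
4. Include Annexin V/7-AAD staining when assessing death, since even tolerated material causes mild cell death.

This comparison exposes lot dependence whatever its cause.

## Why lots might differ

Antimycin A is a bacterially derived mixture of related compounds. Possible explanations include differences in complex III potency, off-target activity and bacterial contaminants. An arresting lot might simply inhibit complex III more completely, so the majority result is not necessarily the right one.

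## Check the target

When lots disagree, the first thing to try is titrating each against oxygen consumption and testing an unrelated complex III inhibitor, such as myxothiazol. When all lots arrest, try another serum batch and inhibitor; when none does, confirm respiratory inhibition before claiming tolerance.

## Where this applies

Lot dependence is established at 50 µM over 24 to 48 hours, but how common arresting lots are is unknown. Arrest does not always signal an unusual lot: material that H9c2 cells tolerate arrests HL-1 cardiomyocytes at just 10 µM. At other doses or durations, and in other cells, including primary and iPSC-derived cardiomyocytes, treat lot equivalence as an open question.

By default, compare several lots in the same serum and report each separately before attributing arrest to complex III.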